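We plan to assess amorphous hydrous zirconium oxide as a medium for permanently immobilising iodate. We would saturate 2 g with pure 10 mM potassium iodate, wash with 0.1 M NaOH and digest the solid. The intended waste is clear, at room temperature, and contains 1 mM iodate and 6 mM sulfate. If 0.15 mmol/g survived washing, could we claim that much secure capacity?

You would be crediting the material with a property measured after just one kind of exposure. Resistance to removal doesn't show that a site fills first, or that a solute can win it against competitors.

In your waste, iodate is ten times more dilute and outnumbered by sulfate. Such feeds load about 0.1–0.4 mmol/g, so your figure would suggest that much or all of it is locked away. In fact, alkali usually releases essentially the lot.

You could claim retention only for the loading you tested. The resistant iodate is no fixed allowance per gram, nor a fixed share, and largely vanishes with feed like yours, probably because sulfate blocks inner-sphere binding. Load fresh oxide from the waste at its own pH until effluent matches feed, strip until release is negligible, and measure the iodine remaining. Use only that value for alkali resistance, and expect it to be small.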